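At a glance, I'd call a protein harmless if it burst no more red cells than buffer did. That could be wrong. Washed cells can lyse in buffer alone, and protein can shield them, probably by coating membranes and plastic. Real activity can hide beneath the blank's higher background.

My splicing reading has a similar twist. An insert chosen to do nothing can carry an unnoticed motif that inhibits a splice site, so true inhibitors fail to stand out. The mechanisms differ, but both negative controls are quietly somewhat positive.

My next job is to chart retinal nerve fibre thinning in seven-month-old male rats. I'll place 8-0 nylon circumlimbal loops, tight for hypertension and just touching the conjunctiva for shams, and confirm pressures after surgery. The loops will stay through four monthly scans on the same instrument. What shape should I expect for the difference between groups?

I'm also defining normal by something I've interfered with, and if it drifts toward the treatment, I lose that much signal. My equivalent of the buffer and the insert is the touching loop. This fit can bring sustained hypertension within three to five weeks, even after the eye stops growing. It seems to tighten, though why is unknown. My difference curve could flatten as shams deteriorate, and I'd mistake that for damage slowing down.

Those other controls can be vetted within the assay, but mine will look fine at first, so it needs following. I'll tie shams very loosely and check for visible gaps after the final throw, without relying on forceps clearance. I'll take awake pressures weekly at the same hour until the last scan. My rule, fixed now, is that at least 80% of each sham's readings must be under 20 mmHg.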